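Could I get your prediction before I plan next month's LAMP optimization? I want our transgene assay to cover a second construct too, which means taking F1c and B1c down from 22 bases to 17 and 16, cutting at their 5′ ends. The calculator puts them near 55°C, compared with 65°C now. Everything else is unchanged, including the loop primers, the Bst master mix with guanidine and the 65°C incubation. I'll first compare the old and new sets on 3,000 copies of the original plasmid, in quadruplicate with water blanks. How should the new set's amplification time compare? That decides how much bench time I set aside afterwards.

A melting temperature ten degrees below the incubation looks as though it should slow the reaction badly, but that depends on what these segments do. FIP and BIP first bind the template through F2 and B2, which you are leaving alone. F1c and B1c act mainly afterwards, folding back onto the same strand to make the dumbbell. Your calculator describes two separate molecules meeting in dilute solution. Tethered partners have a much higher effective concentration, so these stems should be more stable than 55°C suggests.

Does trimming the 5′ ends spoil self-priming? Once copied, those ends become the 3′ ends that fold back and extend. They will still be perfectly matched, just ending five or six bases earlier. The loops and their primer sites are preserved too. A stem need only close long enough for Bst to begin extending, after which it rapidly becomes stable, so even partial occupancy can suffice.

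Guanidine could shift duplex stability a little, but at the tens of millimolar usual in LAMP it is far from a denaturing concentration. The magnesium in the mix stabilizes pairing, which your calculator may not include. And 3,000 copies should be comfortably above the range where chance initiation dominates timing, although that also means this comparison will not establish the detection limit.

I therefore expect the new set to amplify in about the same time as the old one, probably within a few minutes. I am fairly confident it will work, and less sure about the direction of any small difference. Run the quadruplicates and blanks as planned, and book a few days to confirm sensitivity on both constructs rather than a month of redesign.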